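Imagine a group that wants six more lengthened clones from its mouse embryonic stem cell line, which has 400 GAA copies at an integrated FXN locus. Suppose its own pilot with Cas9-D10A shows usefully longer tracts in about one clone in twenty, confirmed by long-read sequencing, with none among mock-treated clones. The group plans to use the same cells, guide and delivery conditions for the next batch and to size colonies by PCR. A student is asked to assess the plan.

**Question 1. When would the choice of enzyme be a reason to revise such a plan?**

It would be a reason if the group were choosing D10A only because it works at C9orf72. At a 400-copy FXN tract in mouse embryonic stem cells, an adjacent nick ordinarily gives no detectable expansions. One adjacent wild-type Cas9 cut adds roughly 100–240 repeats in a few percent of clones and leaves most unchanged. Wild-type Cas9 is therefore the starting choice for someone with no local evidence. Results are not uniform across labs, however, so anyone doing this should check the yield in their own cells before scaling up.

**Question 2. Should this group change enzymes?**

No. Its pilot is that check, and the nickase passes it. The mock control argues against ordinary drift in culture, sequencing shows that the larger products contain extra repeats, and the next batch will use identical conditions. Why nicks fail elsewhere is unsettled, and guide or strand choice may be responsible, so there is no rule that they can never work. Switching would give up a useful yield and might introduce flanking indels.

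**Question 3. How should the group obtain its six clones?**

It should follow these steps.

1. Electroporate D10A and the pilot guide at the pilot's amounts, with a mock sample in parallel.
2. Replate and pick colonies on the pilot's schedule. At one in twenty, six gains require 120 clones on average, so picking 192 gives a margin.
3. Amplify across the repeat beside parental DNA. Repeat any reaction that gives no product, and do not count it as an expansion.
4. Confirm each longer product by long-read sequencing, and read both flanks.
5. Freeze the verified clones, and pick more if there are fewer than six.

The student should approve the plan with the nickase unchanged.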